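Someone studying fly sleep would expect a brain driver, a genetic tool for activating chosen neurons, to reveal what those brain neurons do. However, it may reach the nerve cord too. A fall in sleep after activation, apparently the brain's compensation, then probably belongs to cord cells.

Likewise, an immunologist trained on mice expects B cells to lack the T cell marker CD4. Many B cells in rat spleen carry it, and so inflate T cell counts. Both workers have trusted a label beyond the range of its testing.

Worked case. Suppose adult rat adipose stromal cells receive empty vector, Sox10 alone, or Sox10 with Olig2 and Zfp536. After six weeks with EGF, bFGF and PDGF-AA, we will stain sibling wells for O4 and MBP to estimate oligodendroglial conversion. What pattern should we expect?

These labels, too, are being used away from home, where additional populations can answer to them and exaggerate the target's abundance. The antibodies stand where the driver and CD4 stood, and unconverted cells are the unintended recipients.

The details must be learned by observation. Expect some MBP even with empty vector, since starting cells contain it, along with MOG, CNPase and O1. Expect O4 in both Sox10 groups, because Sox10 alone induces it, with proliferation, in flat, vacuolated cells. One factor would misleadingly appear sufficient.

To distinguish the treatments, stain for myelin-associated glycoprotein (MAG), absent from starting cells and unusually early in this conversion. It should be rare with Sox10 alone and mark colonies with all three factors. Never score before three to four weeks. At six, scan whole wells and compare the percentages of small, branched cells above the empty-vector MAG threshold.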